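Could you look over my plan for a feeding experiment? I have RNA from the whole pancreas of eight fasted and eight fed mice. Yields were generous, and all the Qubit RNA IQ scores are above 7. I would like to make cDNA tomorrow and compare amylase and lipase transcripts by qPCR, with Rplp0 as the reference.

Most people would accept those scores and let Rplp0 absorb any differences, but IQ can pass badly fragmented RNA that barely amplifies. Transcripts also decay unequally, so normalization may leave a false feeding effect. Acinar cells are full of RNase. Even neonatal pig islets, where they are only contaminants, should be presumed degraded on culture days 0 and 1, with an RNA integrity number (RIN) of roughly 2 to 3.

Before making cDNA, run all sixteen samples on a Bioanalyzer or TapeStation. Treat RIN of at least 7 as good, 5 to 7 as doubtful and below 5 as poor. Exclude or recollect failures, and make sure that fed and fasted mice have similar values. Then plot raw Rplp0 Ct against RIN at equal RNA input to see whether your cutoff removes the late amplifiers.

The evidence against IQ is thin and comes from pig islets. To find out whether it works in your mice, compare it with RIN and Ct across intact and severely damaged preparations. Report RIN and exclusions for each group.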